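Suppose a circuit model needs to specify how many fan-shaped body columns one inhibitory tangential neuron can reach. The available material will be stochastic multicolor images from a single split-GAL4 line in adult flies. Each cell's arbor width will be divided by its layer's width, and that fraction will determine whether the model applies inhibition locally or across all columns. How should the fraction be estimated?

Begin with what an image records, which is the labeled part of a neuron in an animal carrying a particular driver and reporter. That may differ from the neuron's normal shape. In at least one split-GAL4 line, arbors extend over just part of a fan-shaped body layer, and the same types reportedly show no shortening in other lines.

Let C be normal coverage and s the fraction of it displayed in your line. The observed coverage of cell i is then

c(i) = s × C + e(i),

where e(i) is scatter among cells and measurements. The mean approaches s × C as examples accumulate. A naturally half-width cell and a full-width cell displayed at half its extent give the same mean, so close agreement among examples cannot choose between them. It follows that a partial form from one line should be reported as putative, together with the line and example count.

To learn about s, use cells whose C is known. For layer-spanning types, C is about one. If your line labels any, measure their single-cell coverage there and in an unrelated line, using the same reporter, several brains each, and existing images where possible. Calculate

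R = mean coverage in your line / mean coverage in the unrelated line.

If R falls below one by more than the scatter between brains explains, your target may be underestimated. If the reference cells span their layer in both, a line-wide problem is unlikely. Do not correct the target by dividing by R, because shortening need not be equal across cells.

The target's own C therefore requires a separate observation, whatever R is and even if it cannot be measured. Seek an identifiable example with another driver, preferably keeping the reporter and sharing neither hemidriver. If none exists, try an electron microscopy reconstruction, accepting that one specimen scarcely samples natural variation.

Until then, run the circuit with both the measured coverage and C = 1, and use only the predictions common to both. Adopt local inhibition once the independent source reproduces the partial arbor.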